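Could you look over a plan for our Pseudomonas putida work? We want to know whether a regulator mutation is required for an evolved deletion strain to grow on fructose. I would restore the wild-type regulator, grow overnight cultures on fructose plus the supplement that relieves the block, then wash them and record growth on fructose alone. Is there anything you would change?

Try a fructose-free overnight medium alongside your usual one before running the curves. Keep the supplement, and replace fructose with something your strain uses on the same side of the block.

My concern comes from serA revertants of one glycerol-evolved E. coli Δeno background. There, preculture with the assay substrate can produce growing cultures with new mutations in the restored gene, making a required mutation seem optional. The substrate probably enriches suppressors in advance, and washing does not solve it. Your organism, gene and substrate differ, which is why you should check.

Divide each revertant and parent colony between the two media. Wash the cells and plate known numbers on fructose-only and permissive agar. Choose the substitute if it removes early revertant colonies on fructose, leaves revertants viable and lets the parent grow well. Your present recipe is fine if revertants consistently stay flat after it.

Then follow about eight independent cultures individually for at least five days, with parent and supplemented controls. Sequence the full regulator gene from every revertant that grows before you declare its mutation optional.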